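When you complement a Golgi transporter knockout that releases excess solute, you might expect a strong promoter to bring efflux down to normal or below. Yet strong overexpression of the Golgi phosphate transporter ERD1A raises efflux as much as deleting it does.

Arabidopsis seedlings lacking ERD1A release about twice as much phosphate as wild type, and ERD1A-GFP under its native promoter restores normal release. With the 35S promoter driving 100 to 200 times the normal transcript level, expect two to three times wild-type release, with sulfate release unchanged. The 35S construct still rescues growth, so a strong promoter remains useful for that question, but good growth does not guarantee normal flux.

Overexpression also raises phosphate release in wild-type cells, both with ERD1A-GFP in Nicotiana benthamiana leaves and with yeast's own ERD1 in yeast. The effect is not universal, since overexpressing the trans-Golgi phosphate transporter PHT4;6 leaves release from leaves unchanged. Whether it extends to moderate overexpression in plants, transporters of other solutes or animal cells isn't established, so check those cases.

In unquantified microscope images, overexpressed ERD1A-GFP shows a faint plasma membrane signal alongside the Golgi signal, whereas the native-promoter fusion is visible only in the Golgi. Direct export by this surface protein is the likely reason for the extra efflux, although altered phosphate handling inside the cell could instead send more out by secretion.

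Whichever route is responsible, judge flux complementation with native-promoter lines. For ERD1A, they restore wild-type efflux where strongly expressing 35S lines do not.

Treat overexpression as a separate experiment. Start with a wild-type background, an empty-vector control and an unrelated solute such as nitrate. A rise in your target solute alone argues against general leakage, though it does not locate the transport or distinguish extra activity from disrupted function. If both solutes rise, check for leakage. No rise despite confirmed expression suggests the problem is absent at that level, but does not mean the transporter is inactive.

To look for surface protein, start by imaging untransformed, native-promoter and overexpressing lines at identical laser settings, with propidium iodide or a plasma membrane marker outlining the cells. You are detecting it if GFP follows that outline and the untransformed control lacks the signal. A dim line can hide surface protein, so a clean image cannot replace the efflux assay.

If your strong-promoter line grows well but still releases excess solute, make native-promoter lines and measure their efflux before deciding that the gene fails to complement.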